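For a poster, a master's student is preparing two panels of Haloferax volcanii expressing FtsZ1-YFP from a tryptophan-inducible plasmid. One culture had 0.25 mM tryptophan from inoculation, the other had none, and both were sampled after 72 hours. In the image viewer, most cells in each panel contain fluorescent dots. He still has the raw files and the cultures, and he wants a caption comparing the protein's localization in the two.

**Why does sampling at 72 hours matter?** The cultures are stationary, so the promoter leaks and this stable, self-assembling fusion forms dots without inducer. Dots may be equally widespread in both, yet uninduced cells typically contain several small ones, each around a tenth as bright as the lone induced focus.

**What belongs on the poster?** He should give dot count, size and background-subtracted brightness as well as frequency, using unsaturated images acquired identically. Both panels need the same display range. An extra, labelled panel, with its maximum near one tenth of the induced maximum above background, will reveal the faint dots.

**May the caption call the induced pattern normal?** No, because even this modest continuous dose probably produces aggregates. He should regrow each culture in its own fresh medium and look at 0, 6, 12 and 18 hours, tallying rings apart from dots. Uninduced dots should be gone in about 12 hours, whereas bright survivors call for gentler or briefer induction. Persistence does not prove aggregation, and these expectations come from one fusion, so the caption should quote his own measurements.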